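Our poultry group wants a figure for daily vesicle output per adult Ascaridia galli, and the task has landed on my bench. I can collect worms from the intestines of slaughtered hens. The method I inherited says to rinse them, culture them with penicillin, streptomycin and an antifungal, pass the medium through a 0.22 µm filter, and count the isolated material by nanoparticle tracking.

The counter cannot tell me who made a particle. Worms from a hen's gut may bring mycoplasma, which can withstand these drugs, squeeze through the filter and be counted as worm output. Clear medium would not reassure me, and I have no correction factor, so I need prevention.

The key addition is ciprofloxacin. My starting recipe is 10 µg/mL in 0.9% saline, alongside 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B. Seven fresh baths at 37 °C follow, four lasting 15 minutes and three lasting an hour. Each day's serum-free RPMI then contains half those concentrations.

I will run a mycoplasma-specific assay and an agar plate on every daily collection, and exclude any that fails either.

This recipe has only narrow support, from a pig roundworm. Before adopting it, I will keep some worms with ciprofloxacin and some without, checking mycoplasma, movement and vesicle activity. I also need to see how long they stay healthy. My final unit will be particles per worm per day, since even clean preparations contain non-vesicular objects.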